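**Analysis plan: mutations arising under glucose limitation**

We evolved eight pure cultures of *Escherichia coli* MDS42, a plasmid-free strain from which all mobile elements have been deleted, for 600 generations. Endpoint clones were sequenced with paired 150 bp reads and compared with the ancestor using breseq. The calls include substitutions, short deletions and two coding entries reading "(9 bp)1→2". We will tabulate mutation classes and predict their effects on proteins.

The ancestor has no mobile elements, which settles how we will read the two duplications. In genomes with active insertion sequences, breseq can show a whole element insertion as just the few target bases copied on either side of it. These cultures have no element to transpose, so we will take the calls as written. Each will count as one small tandem duplication, adding nine bases to its gene and three amino acids to the predicted protein. After routine quality checks, both will be tabulated with the other small indels.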